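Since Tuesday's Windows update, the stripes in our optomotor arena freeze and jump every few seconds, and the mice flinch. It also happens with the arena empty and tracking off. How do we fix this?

The update most likely changed your graphics driver or display settings. Roll back the driver in Device Manager, or install the GPU manufacturer's version, and reboot. Check that all arena monitors share the intended refresh rate, vsync is on, and the stimulus program uses the dedicated GPU with power saving off.

If it still stutters, watch Task Manager while the stripes run. A CPU or disk spike at each freeze points to a background process, so let pending updates finish and schedule scans and syncing outside testing hours.

Failing that, uninstall the update or restore to before Tuesday, and ask IT to defer reinstallation.

Watch the empty arena for ten minutes before bringing mice back, and repeat sessions run since Tuesday, because jerky motion makes those thresholds unreliable.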